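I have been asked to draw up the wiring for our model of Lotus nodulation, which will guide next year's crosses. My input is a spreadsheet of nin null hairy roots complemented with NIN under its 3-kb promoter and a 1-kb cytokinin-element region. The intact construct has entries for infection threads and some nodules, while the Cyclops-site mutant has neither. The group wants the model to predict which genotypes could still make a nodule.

The usual move would be to turn each lost phenotype into a required connection, but that would write the weakness of our construct into the model. The 1-kb region barely supports nodules, so it makes the Cyclops site look indispensable for organogenesis. With about 5 kb, rescue is better and nodules can form without that site. Every cross chosen from the wrong rule would inherit the error.

I will therefore ask for intact and mutated promoters joined to the 472-bp core with roughly 2.4 kb upstream and 2.2 kb downstream. I need separate fractions of transgenic root systems with threads, any nodules and infected nodules, checked with fluorescent bacteria and sections. Subtracting infected from total nodules will show whether organogenesis persists alone. If it does, I will leave the site out of the requirements for making a nodule.

Even the infection connection should not be absolute, because deleting the native site only reduces threads. Knowledge here covers just two fragment lengths in hairy roots, so I will check decisive predictions against an endogenous deletion.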